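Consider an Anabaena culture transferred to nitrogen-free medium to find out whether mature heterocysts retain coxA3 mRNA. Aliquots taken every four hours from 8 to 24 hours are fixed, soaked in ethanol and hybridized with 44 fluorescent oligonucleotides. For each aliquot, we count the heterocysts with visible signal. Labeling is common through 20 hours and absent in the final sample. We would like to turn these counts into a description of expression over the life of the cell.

A cell lights up only if it contains enough transcript and admits the probes. For cells of age a, write

F(a) = E(a) × A(a),

where F is the labeled fraction, E is the fraction with enough transcript, and A is the probability that such a cell is accessible.

Reading F as expression assumes that A is constant. Stopping at the first blank assumes that neither factor can rise again. Yet heterocysts can be unlabeled about one day after step-down and detectable at two days. The likely explanation, still unconfirmed by permeability measurements, is that A collapses when the envelope is completed and rises as it ages. The procedure follows from this.

First, favor access. Follow formaldehyde fixation with 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and one more hour at room temperature.

Second, and most importantly, sample beyond the zero, since it places no limit on later values of F. Retain 24 hours, add 48, and pilot the interval between them. The boundaries need mapping for each strain and protocol.

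Third, separate cell age from culture time. A late sample is a mixture:

F(total) = w × F(young) + (1 − w) × F(mature),

where w is the proportion of proheterocysts. Attributing all late signal to new cells sets F(mature) to zero without measuring it. Instead, identify differentiating cells by reduced pigment, distinguish mature ones by their thick brightfield envelopes, and count each class separately.

Fourth, define a positive against unprobed cells of the same stage. Heterocyst autofluorescence shifts during development, so a vegetative correction does not transfer.

Fifth, examine the factors separately. A ribosomal RNA probe tests access, and an independent transcript assay tests expression. Failed ribosomal labeling with persisting coxA3 RNA points to low A.

Finally, since A cannot exceed one, F(mature) is a lower bound on E(mature). Specific late signal establishes that some mature cells hold the transcript, although they may be unrepresentative.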